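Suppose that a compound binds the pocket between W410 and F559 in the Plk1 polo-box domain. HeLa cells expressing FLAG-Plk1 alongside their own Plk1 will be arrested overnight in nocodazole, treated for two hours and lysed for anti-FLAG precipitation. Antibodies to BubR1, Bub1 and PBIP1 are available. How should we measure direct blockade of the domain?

The inhibitor has time to act throughout a living system, where more than one process sets the readout. If it disturbs a second process, both effects are charged to the intended one. Immunologists meet this when clodronate liposomes, injected to kill abdominal macrophages, also kill those of the liver.

Here, binding needs both an available domain and a phosphorylated partner. Cdk1 primes BubR1 and Bub1, but Plk1 helps activate Cdk1. Probably for that reason, their recovery can fall by a third to over half without competition, even with nocodazole and okadaic acid. If indirect effects halve recovery, a true 50% block reads as 75%. Laboratories differ on this, so test it in your cells.

Blot for PBIP1/CENP-U, which Plk1 primes itself. Divide its slow-migrating, phosphorylated band by precipitated bait, and express the treated ratio as a fraction of the vehicle ratio. Confirm that the shifted form survives in the input, shortening treatment or lowering the dose if it declines. Then repeat with F559D bait, verified in vitro to bind phosphopeptide and resist the compound. Recovery should fall with wild-type bait and stay near 1 with the mutant. Any loss from fully resistant bait is indirect or off-target.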